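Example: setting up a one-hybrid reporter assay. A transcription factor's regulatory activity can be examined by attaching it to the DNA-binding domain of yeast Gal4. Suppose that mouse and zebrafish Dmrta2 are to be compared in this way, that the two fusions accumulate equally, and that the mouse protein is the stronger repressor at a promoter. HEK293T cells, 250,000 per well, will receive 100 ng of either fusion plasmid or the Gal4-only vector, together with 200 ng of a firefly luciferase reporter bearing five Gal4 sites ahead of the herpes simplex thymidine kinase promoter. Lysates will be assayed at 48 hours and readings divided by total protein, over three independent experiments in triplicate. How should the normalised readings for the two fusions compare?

I'll follow the signal from the DNA onward. The reporter and fusion plasmids enter cells in the same complexes, so most cells that receive reporter also receive the effector. Some DNA never reaches a nucleus, and dividing by total protein won't correct for that, because protein reflects cell mass rather than delivery. Could this reverse the comparison? One plasmid mixture would have to deliver consistently more reporter, by enough to offset the difference in repression. With the same DNA amounts, the same reporter and equal fusion accumulation, I expect scatter rather than such a bias.

In the nucleus, both fusions reach the five sites through the same Gal4 domain. The thymidine kinase promoter has appreciable basal activity, so there is room to see a decrease. I do wonder whether some fusion protein could instead sequester general transcription factors and lower luciferase without binding the reporter. To overturn the ranking, the zebrafish protein would have to do this much more strongly than its equally abundant mouse orthologue. At a moderate 100 ng dose, I have no reason to expect that, and tethering should favour the local effect. A reporter lacking Gal4 sites would measure any such contribution.

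The transcript then becomes the same luciferase in every well, with the same turnover and recovery in the lysate. Some may be made before the repressor builds up, but firefly luciferase lasts only a few hours in cells, so little of that remains at 48 hours. The protein denominator should also be similar between wells.

I therefore expect the mouse fusion to give the lower luciferase reading per unit protein. With Gal4 alone set to 1, the mouse value should fall below 1 and below the zebrafish value, corresponding to greater fold repression. The information given doesn't fix the size of the gap.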